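Two proteins leave a gel filtration column separately, and a hurried reader decides that they do not bind. Yet partners that attract through opposite charges can be parted by the method itself. Even modest salt screens their attraction, while the column dilutes them and draws them apart.

Geneticists face a similar false absence. Hybrids of RNA and DNA at freshly activated yeast genes can go undetected in purified DNA, probably because they do not survive its preparation, while hybrids at a steadily active gene show up well. In each case, handling helps to decide what is left to find.

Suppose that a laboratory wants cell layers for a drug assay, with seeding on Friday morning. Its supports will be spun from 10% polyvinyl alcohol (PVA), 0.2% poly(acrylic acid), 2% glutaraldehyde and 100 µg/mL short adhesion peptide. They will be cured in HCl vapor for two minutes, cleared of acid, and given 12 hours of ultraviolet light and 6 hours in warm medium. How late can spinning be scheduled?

The timetable turns on "cleared of acid", a separation that a merely blended ingredient must survive. An ordinary wash would do to the peptide what the column does to a weak partner, while the fibers, like the control gene, suggest that all is well. With water or medium first, Friday's cells would attach no better than to plain PVA, and their loss might be blamed on the drug.

The analogies cannot supply the remedy. For reasons still unknown, the peptide stays, without separate coupling, if the first soak after curing is 1 M NaOH. That adds a night, so spin and cure by Tuesday, keeping the membranes dry under vacuum. That evening, put them directly into the corrosive base for 12 hours at room temperature. On Wednesday, wash with medium until the pH remains that of fresh medium, then mount and irradiate overnight. Thursday leaves room for the 6-hour soak at 37 °C before Friday's seeding.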